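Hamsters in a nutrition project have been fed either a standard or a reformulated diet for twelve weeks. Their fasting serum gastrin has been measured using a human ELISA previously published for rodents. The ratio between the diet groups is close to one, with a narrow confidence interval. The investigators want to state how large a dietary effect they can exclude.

First test the kit on hamsters with established high gastrin and matched normal animals. Sustained, strong proton pump inhibition with verified acid suppression is a reasonable source of positives.

To see why, approximate a reading as y = b + rG, where G is true gastrin, r is the response to hamster hormone relative to the human standard, and b is serum background.

If gastrin rises F-fold, the observed ratio is

R = (b + rFG)/(b + rG) = 1 + w(F − 1),

where w = rG/(b + rG).

When background dominates, w approaches zero and R approaches one, whatever F is. A narrow interval then excludes nothing.

A human spike S adds S regardless of r. Dilution by d can give y/d regardless of w. Both checks remain useful for interference, but exposing a small w takes a known elevation of the animal's own hormone.

For the controls, therefore, estimate R = exp(mean ln positive − mean ln normal), with a log-scale Welch interval. If R falls far short of expectation, switch to a radioimmunoassay validated for hamsters.

Evidence for this failure is limited and comes from mice, and the model shows only one possible cause.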